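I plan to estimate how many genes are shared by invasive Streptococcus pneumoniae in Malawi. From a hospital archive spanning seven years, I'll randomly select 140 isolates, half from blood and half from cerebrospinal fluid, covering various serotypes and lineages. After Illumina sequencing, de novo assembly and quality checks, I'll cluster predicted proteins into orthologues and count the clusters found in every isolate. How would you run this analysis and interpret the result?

Your count depends on what happens to the isolates before sequencing, what the software does afterwards, and how many genomes you include.

Freezing, revival and subculture can select occasional mutants, including capsule-deficient ones, but a few passages are unlikely to delete enough genes to move a total of over a thousand. Pneumococcal autolysis in old cultures mainly costs you DNA yield and quality, while blood agar contributes little beyond possible stray reads. Extraction and library preparation can make coverage uneven, however, and assembly or annotation can then turn a present gene into an apparent absence. An independent miss rate of 0.1% per genome would remove roughly 13% of a strict core. With good depth and your quality checks, that is manageable, and you can verify the absences directly.

You might also wonder whether 140 isolates are enough, since the shared count can only fall as genomes are added. The curve normally drops steeply over the first few dozen diverse genomes and then flattens. A gene missing from 2% of the population has only about a 6% chance of appearing universal in your sample, and one missing from 5% has less than a 0.1% chance. The genes you would wrongly call universal are therefore nearly universal anyway.

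I would go ahead as planned. Sequence single-colony cultures to about 50×, check completeness and contamination, annotate everything identically, and cluster with a tool such as Panaroo that repairs fragmented calls. Map reads back for genes missing from only one or two isolates, report the strict core alongside 99% and 95% cores, and plot the count against genomes added in random order. Expect roughly 1,200–1,500 shared genes out of about 2,000 per genome. That is a fair estimate of the core of invasive pneumococci at your hospital, although it won't identify invasion genes, since carriage strains will share most of them.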